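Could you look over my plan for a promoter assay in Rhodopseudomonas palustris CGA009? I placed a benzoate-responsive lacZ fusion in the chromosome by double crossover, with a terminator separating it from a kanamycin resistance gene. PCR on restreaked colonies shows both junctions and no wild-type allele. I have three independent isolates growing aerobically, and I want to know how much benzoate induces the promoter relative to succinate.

Run a standard induction assay with the strains you have. Kanamycin becomes a concern in CGA009 when it has to hold a replicating plasmid in the population. With some origins and cargoes, cultures grow despite averaging less than one plasmid per chromosome, which makes gentamicin the better default for such vectors. Your fusion is a confirmed chromosomal replacement, so every daughter cell inherits it however well the drug kills. You need neither a new marker nor a plasmid count.

1. Split each isolate between succinate and benzoate media, keeping aeration and temperature the same. Grow the parent alongside, without antibiotic, to measure background.
2. Harvest at mid-exponential phase and record the optical density.
3. Permeabilize the cells and follow ONPG hydrolysis at 420 nm while the reaction is linear.
4. Divide each rate by culture volume and optical density, then subtract the parent's value for that medium.
5. Divide benzoate activity by succinate activity for each isolate.

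Report the mean and spread of those three ratios as the fold induction.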